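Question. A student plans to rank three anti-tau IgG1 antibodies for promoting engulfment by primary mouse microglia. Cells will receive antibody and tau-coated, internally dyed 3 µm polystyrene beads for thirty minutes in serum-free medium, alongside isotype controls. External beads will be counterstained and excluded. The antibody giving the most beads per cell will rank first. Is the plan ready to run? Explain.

Model answer. Particles stuck to the surface often inflate such counts, but the counterstain excludes them.

The plan infers entry from cell contents, which is unsafe if treatments also change how quickly those contents vanish. When microglia are fed insoluble tau for hours, an Fc-competent antibody can reduce tau staining and an effectorless one increase it, probably because receptor engagement promotes degradation.

For that reversal to occur, the cell must be able to remove the thing being measured. Lysosomes may strip off the tau coat, but they cannot digest polystyrene, and an engulfed bead remains countable over this short assay. The count therefore records cumulative entry. The plan is ready, and more internal beads per cell should be read as more engulfment.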